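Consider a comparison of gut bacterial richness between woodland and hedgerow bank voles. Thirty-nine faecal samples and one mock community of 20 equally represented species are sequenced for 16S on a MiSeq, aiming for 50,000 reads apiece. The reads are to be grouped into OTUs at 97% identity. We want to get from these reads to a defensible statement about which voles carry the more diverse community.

An organism at fraction p in a library of D reads contributes about pD reads. A mock member therefore contributes 0.05 × 50,000 = 2,500, while a gut organism at 0.1% contributes 50. A chimera formed during PCR could also contribute 50.

Any per-sample threshold between those counts removes that chimera and keeps the mock member. It necessarily removes the gut organism too. Thus a perfect mock count cannot show that a threshold is safe for voles. Since abundance cannot separate artefacts from equally rare organisms, filtering must be mild and sequence evidence must do the rest.

First remove PhiX and other non-16S reads, then cluster and screen for chimeras. Delete OTUs with a total of one or two reads, where support is weakest.

Next, provisionally require a summed count of T = 0.00005 × N × D, for N libraries. Here T = 100. An organism with 50 reads in many voles passes easily, but one confined to a single vole needs T/D = 0.2%, a requirement that grows with N.

The coefficient is conventional and cannot be derived. Therefore tabulate every library's OTUs at T = 25, 50, 100, 200 and 400, without habitat labels. Keep 100 unless credible, locally abundant OTUs call for less.

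The mock's known sequences now allow diagnosis. Verify its 20 members and align the extras in segments. Mixed parentage indicates chimeras, and identity with vole sequences suggests contamination. If richness remains several-fold high, pursue contamination and change pipeline. QIIME 1 uclust can yield hundreds of false OTUs, whereas UPARSE, mothur and denoisers usually yield far fewer.

Reads leaking from an abundant OTU share its large total and pass T. Estimate leakage from foreign reads in the mock, and interpret traces cautiously.

Finally, because detection rises with depth, rarefy before comparing habitats at each T. True richness remains unknown, so conclusions are relative and require shared primers, platform and processing.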